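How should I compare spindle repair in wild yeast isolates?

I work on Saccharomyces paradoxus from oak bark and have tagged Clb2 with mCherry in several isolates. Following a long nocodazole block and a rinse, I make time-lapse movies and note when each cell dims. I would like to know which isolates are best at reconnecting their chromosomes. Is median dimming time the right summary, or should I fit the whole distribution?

Neither summary measures reconnection. Dimming means APC/C has switched on, and cells can reach that point with kinetochores still unattached. In S. cerevisiae this slippage can be the majority route after a rinse, possibly because the last few unattached kinetochores hold the arrest poorly. Your species may differ, so check each isolate.

Put Mad2-GFP into your strains and film both colours from G1. At the frame where Clb2 starts falling steadily, Mad2 localization exceeding 1.1 times its G1 peak indicates slippage, while lower values indicate satisfaction. Compare those fractions before comparing any times.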